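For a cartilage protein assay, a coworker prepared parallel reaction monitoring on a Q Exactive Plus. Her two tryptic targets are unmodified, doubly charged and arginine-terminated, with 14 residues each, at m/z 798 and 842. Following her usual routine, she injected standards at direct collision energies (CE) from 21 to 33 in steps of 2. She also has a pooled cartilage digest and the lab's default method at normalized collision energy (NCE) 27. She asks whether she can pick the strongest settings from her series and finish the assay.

She should go ahead and choose each peptide's energy from the series she already has. Her range suits these targets.

A search like this goes wrong with short, doubly charged, arginine-terminated peptides of about seven to nine residues, near m/z 400-460. Those usually do best at direct CE 10-12, at or just above the instrument minimum, probably because they cleave so easily that extra energy destroys their fragments. Her peptides have 14 residues and lie near m/z 800-850. Their expected optimum is around direct CE 25-28, which her injections cover on both sides. She has no reason to repeat the work from the bottom of the scale.

To finish, she should plot the peak areas of roughly the ten most intense fragments against CE, looking at each trace as well as the total. She can take the highest point as her provisional setting, checking that signal clearly drops beyond it. The expected range is based on only a few peptides, so her curves have the final say. She would need to widen the series only if a maximum landed at either end.

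She should then examine those fragments in the cartilage digest, where an intense ion may suffer interference. The quantifier should be a clean fragment, and its individual curve should fix the final CE, provided the qualifiers remain strong enough for ion ratio checks.

Should she also wish to tune NCE, that calls for a separate set of injections. Direct CE 27 and NCE 27 are different settings, and converting between the scales does not reliably predict signal.

Her last step is to measure the selected settings alongside the NCE 27 default, with three injections of each. Peptides this long may gain little or nothing from tuning, so a tie would be unsurprising. If the default performs just as well, she can keep it and proceed to her samples.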